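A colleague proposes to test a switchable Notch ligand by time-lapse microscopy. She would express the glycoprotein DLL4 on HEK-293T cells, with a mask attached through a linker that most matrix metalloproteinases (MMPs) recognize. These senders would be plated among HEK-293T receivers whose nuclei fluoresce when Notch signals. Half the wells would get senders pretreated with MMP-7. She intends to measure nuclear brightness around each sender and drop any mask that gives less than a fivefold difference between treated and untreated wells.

The imaging is suitable, but the cutoff could eliminate her best mask. It assumes that linkers in untreated wells stay whole. HEK-293T cells have MMPs of their own, and these can leave a masked membrane glycoprotein with a broadly cleavable linker nearly as active as the unmasked form. Here both senders and receivers supply them. Because laboratories report differing results, she should measure the leak in her own cultures as follows.

First, she should tag the mask and blot undigested sender lysate beside an MMP-digested sample. Cleavage removes the tag and lowers the band, so she needs an antibody to DLL4 as well.

Second, and most important, she should image mock senders, unmasked DLL4 and a length-matched 3C protease linker version alongside each candidate, with equal amounts of ligand. Leak is (undigested − mock)/(unmasked − mock), and her cutoff implies a limit of roughly 0.2. Each masked construct must regain activity with its protease, since a nonfunctional ligand would also leave the nuclei dark.

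Third, she should locate any excess leak. If the 3C version shares it, the mask is inadequate. If only the MMP version shows it, cut protein on the blot implicates the senders, and intact protein implicates the receivers.

Fourth, for cleavage by the cells, she should titrate marimastat, covering expression and imaging if the source is unclear, and wash it out before MMP-7 treatment. Background falls as the dose rises, but some remains.

Finally, if leak still exceeds her limit, she should delete MMP-2, -11, -15, -16 and -17. She can electroporate Cas9 with three guides per gene, sort single cells and sequence every locus. This removes a masked glycoprotein's background in a single-round assay while preserving yield and full activation by MMP-7. Smaller deletions and edited senders alone are unproven, so she should derive both senders and receivers from the five-gene knockout and then apply her cutoff.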